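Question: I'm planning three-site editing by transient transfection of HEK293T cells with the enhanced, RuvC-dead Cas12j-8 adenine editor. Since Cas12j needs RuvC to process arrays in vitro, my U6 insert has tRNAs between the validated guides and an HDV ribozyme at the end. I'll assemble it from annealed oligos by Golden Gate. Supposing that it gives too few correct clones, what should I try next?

Best answer: Much of your insert is there to solve a problem defined with purified components. Such experiments establish what a protein can do unassisted, but they can be a poor guide to what you must supply inside a cell, where it has plenty of company.

Your two tRNAs cost about 140 bases, and the ribozyme adds more. By treating them as compulsory, you could spend weeks optimising the assembly of sequence that you can omit. In HEK293T cells, this dead editor handles three spacers separated only by direct repeats about as well as single guides, and reportedly stays efficient without the ribozyme. Nobody knows how, and few spacer sets have been tried.

So try a bare array next, or better, first. Put three repeat-spacer units between U6 and the terminator, which takes about 170–175 bases plus cloning ends. Test it beside the individual guides and their three-plasmid mixture, with editor and total guide DNA fixed, and keep it if it equals the mixture. Should the array alone lag, the unproven options are a new spacer order, a terminal repeat or a 3′ ribozyme, with internal tRNAs last.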